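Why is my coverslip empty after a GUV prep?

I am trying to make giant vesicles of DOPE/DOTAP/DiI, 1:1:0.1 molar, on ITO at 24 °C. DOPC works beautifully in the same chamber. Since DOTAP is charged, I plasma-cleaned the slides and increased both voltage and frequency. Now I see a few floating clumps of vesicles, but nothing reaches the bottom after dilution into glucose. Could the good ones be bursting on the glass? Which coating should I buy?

Blaming the coverslip assumes that you made good vesicles, and you probably did not. Sparse clumps that never sink are typical of this mixture when it is swollen without cooling. The change you need is to electroform at about 3 °C.

Your DiI is about 5 mol% of the film, enough to alter its structure. The labeled mixture is lamellar at refrigerator temperature, but its bilayers can start joining by 20 °C, with many connections and inverted micellar structures by 37 °C. That likely prevents them from separating. Measures aimed at charge leave this obstacle in place, and heating encourages it.

Start with a fresh film. Put about 15 µL of lipid, at around 1 mg/mL in chloroform, onto ITO cleaned with nitrogen plasma, and give it 15 minutes under vacuum. Fit a 1 mm spacer and load 150 mM sucrose.

Now bring the chamber to 3 ± 1 °C and keep it there for the full three hours of swelling. Measure at the slides, since they may be warmer than the chiller display suggests. You will still need more amplitude than for DOPC, so increase it gradually across cold runs, watching diameter as well as number.

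For viewing, cover the glass with 1 mg/mL avidin for 10 minutes, then rinse. Add the vesicles in osmotically matched glucose, leave them for 30 minutes at 20 °C and count only those on the bottom. Room-temperature imaging is fine. Good ones may show no visible undulations and may have fluid domains about twice as bright as their surroundings, so keep those.

If nothing settles again, verify the swelling temperature before shopping for coatings. Treat 3 °C as a practical setting, since it is not a proven optimum and the link to membrane structure is an inference.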